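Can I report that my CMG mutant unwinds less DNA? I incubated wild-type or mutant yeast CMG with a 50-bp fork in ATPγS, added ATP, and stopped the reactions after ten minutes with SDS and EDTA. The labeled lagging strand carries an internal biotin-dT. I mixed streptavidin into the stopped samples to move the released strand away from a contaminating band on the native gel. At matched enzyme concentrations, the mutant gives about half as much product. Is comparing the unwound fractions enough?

Yes, the ordinary comparison is right here.

Streptavidin on a short fork deserves suspicion when it is bound before the helicase arrives. It can then cut unwinding by about half, probably by getting in the way of loading. It can also fall off standard biotin-dT in duplex DNA during an incubation, which resembles displacement by the enzyme. People using it as an obstacle should therefore load CMG first and check that the attachment holds.

Your streptavidin went in after SDS and EDTA. Both enzymes loaded onto and unwound a bare fork, so you have no reason to change the order of addition or the linker.

For each lane, subtract background and divide the released-strand signal by the sum of released strand and intact fork, counting shifted and unshifted forms of each. Correct for product present without enzyme, then compare the proteins across independent repeats. You can report that the mutant unwinds less under these conditions. As with any endpoint, the yield alone cannot tell you whether the mutation affects loading or movement.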